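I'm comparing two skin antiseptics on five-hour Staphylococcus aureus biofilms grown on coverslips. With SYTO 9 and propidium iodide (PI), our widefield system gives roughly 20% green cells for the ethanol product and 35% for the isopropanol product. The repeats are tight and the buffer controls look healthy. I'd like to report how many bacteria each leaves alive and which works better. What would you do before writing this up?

Hold off on the ranking until you have seen inside the green cells. Both products appear to cause substantial damage, at least 80% and 65% of imaged cells, but 20% and 35% are only ceilings on survival.

The reason is that SYTO 9 labels the cell boundary in addition to nucleic acids, and PI leaves that label in place. An injured cell whose nucleic acids seem to be gone becomes a PI-negative ring, which your system records as an ordinary green cell. Tight repeats and healthy controls cannot rule this out. Support for the effect is qualitative and inconsistent across labs, so test it for both products.

First, take both treatments, a buffer control and a killed control to a microscope that resolves boundary from interior, preferably a structured illumination instrument.

Second, inspect red and green separately so that neither masks the other. Tally filled green cells lacking PI as I, cells with red interiors as R, and empty green rings as H. Both R and H are damaged. Note any red coats around green interiors, which suggest extracellular nucleic acids. Many such cells would overturn the limits above.

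Third, compute each product's intact fraction, I/(I+R+H). Treating rings as live multiplies it by 1+H/I. Measure that factor for each product, because it could decide your comparison. If half the isopropanol group's green cells were rings and hardly any of the ethanol group's were, the apparent advantage would vanish.

Fourth, follow one field while adding DAPI, then PI, then SYTO 9, which must come last because it also responds to 405 nm light. Empty cells should stay invisible until that final addition. FM 1-43 can verify the rings' position. Avoid simply switching to DAPI and PI, which would drop empty cells from your denominator.

Finally, neutralise the antiseptics and plate cells from matched coverslips. Membrane integrity alone cannot establish which product leaves fewer survivors.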